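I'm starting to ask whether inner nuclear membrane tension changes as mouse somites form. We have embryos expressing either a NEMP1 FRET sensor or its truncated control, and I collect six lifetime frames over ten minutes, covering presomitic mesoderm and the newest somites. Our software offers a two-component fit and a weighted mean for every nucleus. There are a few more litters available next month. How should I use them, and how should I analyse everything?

Spend those litters on establishing what your readings mean. It is tempting to take the truncated construct as zero, because these constructs typically give more FRET than intact sensors. With NEMP1 in mouse embryos it can give less, even when the sensor works. That observation has little independent confirmation and supplies no correction factor.

Add donor-only embryos, which should give the longest lifetime. Treat sensor embryos with a Rho-kinase inhibitor or vehicle, looking for shortening, and stretch tissue by micro-aspiration, testing both mean and spread. Check that the control localises like the sensor and is unchanged across the somite boundary. Use it as a baseline only if its mean is also shorter and relaxation brings the sensor at least partway towards it.

Skip the weighted mean, because the fast component is probably autofluorescence, and one nucleus rarely supports two free lifetimes. Obtain that component from a whole-field Poisson maximum likelihood fit. Pool each envelope's six frames, lock the fast lifetime and instrument response, and fit the two amplitudes and signal lifetime. Report the sensor's somite-to-presomitic difference in signal lifetime, counting each embryo once.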